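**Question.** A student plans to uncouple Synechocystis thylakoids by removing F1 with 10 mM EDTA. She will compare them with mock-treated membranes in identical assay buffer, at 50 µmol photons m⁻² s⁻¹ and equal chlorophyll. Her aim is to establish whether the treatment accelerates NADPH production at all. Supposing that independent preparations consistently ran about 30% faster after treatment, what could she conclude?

**Model answer.** A treatment chosen to detach one surface component often detaches others, lowering any signal that depends on them. Similarly, cone counts in fish retinas can fall after harsh labelling procedures, probably because some cells are torn away.

Here EDTA removes phycobilisome antennae as well as F1, and at this low irradiance the poorer light capture conceals much of the benefit of uncoupling. That would mislead someone estimating the full effect of the gradient or selecting the best dose.

This student, however, asks only whether there is an increase. Antenna loss slows the treated membranes, so it cannot have created their advantage, and correcting for it would leave her answer unchanged. She can run the comparison as designed and, given that result, conclude that the treatment accelerates NADPH production.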